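It is easy to assume that a plant hormone receptor redesigned for a new chemical now ignores the hormone. Yet high doses still trigger it weakly, probably because its pocket keeps some affinity, so supposedly separate switches interfere.

Likewise, the standard drugs for silencing rod and cone signals in mouse retina can leave darkness signalling partly intact, probably through incompletely blocked receptors. The surviving response may be credited to another light sensor. Both interventions are mistaken for complete removal.

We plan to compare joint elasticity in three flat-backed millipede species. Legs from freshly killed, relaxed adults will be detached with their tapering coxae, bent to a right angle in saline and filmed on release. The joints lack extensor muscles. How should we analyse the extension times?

The analysis depends on another unverified zero, and whatever pressure survives will be credited to elasticity. Detachment corresponds to the redesign or the drugs, and retained hemolymph to the lingering response. A ranking of springs might really rank how well the legs hold fluid. Here, however, there is no dose to adjust, so the leg must be opened.

In spirostreptid millipedes, the narrow coxa probably retains fluid, letting bending itself generate the straightening pressure. Check for this in each flat-backed species. Remove the coxa and look for abrupt slowing, then isolate a joint by cutting both adjoining segments at mid-length. Compare elastic recoil only among joints that still extend with their ends open, and do not convert time ratios into shares of force.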